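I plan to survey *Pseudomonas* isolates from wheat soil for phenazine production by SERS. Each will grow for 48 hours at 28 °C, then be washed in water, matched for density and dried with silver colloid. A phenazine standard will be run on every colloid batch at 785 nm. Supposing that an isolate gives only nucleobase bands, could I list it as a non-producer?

Most people would ask whether the colloid was working, but your standard covers that. My concern is that you would judge an exported product from cells separated from their exports at a single moment. If preparation then damages them, you probably see what they happened to contain, and a cell can hold little of something that it has already secreted in abundance.

Your wash discards the accumulated phenazine, and drying may expose only a depleted stationary-phase stock. The error would run towards false negatives, and you could drop good producers.

So no, you couldn't. In *P. aeruginosa*, drying with silver appears to liberate cell contents, and pyocyanin can dominate at 6 hours but be insignificant at both 3 and 24, even with blue-green broth. Whether your isolates behave similarly, and when, is unknown. Keep the filtered supernatants and assay them by HPLC against phenazine standards, basing your production calls on that. To learn what the SERS negatives mean, take a confirmed producer through early exponential, late exponential and stationary harvests at optical density 0.3. A passing internal stock should give bands that come and go while pigment remains in the broth.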